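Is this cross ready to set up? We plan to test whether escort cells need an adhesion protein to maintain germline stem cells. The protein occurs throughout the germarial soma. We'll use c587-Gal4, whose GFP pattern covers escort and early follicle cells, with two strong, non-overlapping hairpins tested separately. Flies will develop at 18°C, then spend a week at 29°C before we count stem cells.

Best answer: Off-target silencing is the usual objection, but agreement between your two hairpins would largely answer it.

My concern is that you've defined where one process happens by watching another. Whenever the visible response has an extra requirement, some real activity goes uncounted. Immunologists who screen T cells for multiplication discard some that kill tumours, possibly because dividing takes additional stimulation.

Your extra requirement is enough GFP to see. Gal4 activity below that level can probably still supply an effective dose of hairpin, so you risk blaming escort cells for a defect arising next door.

In fact, c587 RNAi also depletes protein in GFP-negative cap cells, even on your temperature schedule. Add staining for the target under that schedule, identify cap and escort cells by PZ1444, position and shape, and compare each with controls. If both lose protein, attribute stem cell loss to the whole depleted set. Singling out escort cells will take another driver or cell-specific rescue, also verified by staining.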